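Can a working assay overlook real activity? T cells may recognise normal cells, and release their granules in response, while making almost none of the cytokine TNFα. Cytokine production probably needs more stimulation, so measuring it alone misses self-reactivity.

Likewise, dividing reporter cells can fail to reveal α-synuclein aggregation seeds in brain extracts, possibly because new aggregates must grow faster than division dilutes them. In each assay, a further hurdle separates the activity from its signal.

**Exercise**

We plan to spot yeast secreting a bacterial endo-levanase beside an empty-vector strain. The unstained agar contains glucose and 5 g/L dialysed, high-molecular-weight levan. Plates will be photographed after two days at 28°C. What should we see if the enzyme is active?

**Solution**

The tempting answer, a clear halo, sets a hurdle that an active sample may fail. Cleavage matches recognition or seeding, and clearing matches cytokine or visible aggregates. Requiring it could condemn a working strain.

Be prepared for cloudier agar as well. E. coli expressing one endo-levanase gives a wide turbid halo, whereas the concentrated purified enzyme gives a clear centre with a turbid margin. Clearing probably marks further digestion, and where secreting yeast will fall is unknown.

Count either change provisionally. Melt plugs from each zone, distant agar and the control at 100°C, and analyse 0.5 µL by thin-layer chromatography. If endo-cleavage is responsible, only the zones should show an oligosaccharide ladder.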